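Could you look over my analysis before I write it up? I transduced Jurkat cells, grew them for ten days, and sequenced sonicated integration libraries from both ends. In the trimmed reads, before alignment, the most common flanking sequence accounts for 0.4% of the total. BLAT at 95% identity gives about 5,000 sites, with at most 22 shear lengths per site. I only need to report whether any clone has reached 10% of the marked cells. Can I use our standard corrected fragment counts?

Yes, your standard analysis will answer that question.

There are two circumstances in which it can miss a large clone. If the clone's flank disagrees with the reference, its reads can fail the identity cutoff together. If the clone contributes so many molecules that their shear lengths keep coinciding, fragment counting understates it. Either would call for a closer look at mapping and counting.

Both require a large clone to be in the library, and your tally before alignment shows that none is. The commonest flank holds just 0.4% of reads, a figure that no alignment filter has touched. Consistent with that, 22 lengths is far short of the few hundred that a sonicated library typically offers.

Keep your BLAT results and merge neighboring positions as you normally do. Apply your usual correction to the length counts, then divide each site's estimate by the sum across sites. Report the largest fraction and state that no detected clone approaches 10% at day ten. You do not need to remap or make new libraries.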